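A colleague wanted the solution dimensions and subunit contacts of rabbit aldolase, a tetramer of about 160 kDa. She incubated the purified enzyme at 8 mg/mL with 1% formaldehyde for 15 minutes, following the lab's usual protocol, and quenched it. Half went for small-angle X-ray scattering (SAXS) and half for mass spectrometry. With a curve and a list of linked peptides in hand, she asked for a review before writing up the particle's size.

The size should not be reported yet. At 1%, a dose meant for cells, formaldehyde can aggregate purified protein within 10 minutes, inflating apparent size and mass. Sensible peptide links offer little reassurance, because most can still fit the native structure in a damaged sample. Repeat the preparation as follows.

1. Switch to the NHS ester BS³, dissolved immediately before use in amine-free buffer near pH 7.4. At 1-10 mM it generally leaves scattering essentially unchanged for up to an hour.
2. Calculate molar excess as reagent concentration (mM) times protein mass (kDa), divided by protein concentration (mg/mL). Here, 1 mM gives 1 × 160 / 8, or 20-fold per tetramer, within the working range of roughly 10- to 110-fold.
3. Run a time course around 30 minutes beside untreated enzyme, quenching with 20-50 mM Tris, pH 8. Choose the mildest condition that shows enough subunit linkage on a denaturing gel.
4. Subtract matched backgrounds and overlay the treated and untreated curves. Reject any condition that raises intensity at scattering vectors q below about 0.5 nm⁻¹. An upturn proportional to q⁻⁴ signals large, compact aggregates. A crystal structure cannot replace the control, which may already contain larger oligomers.
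5. Check links from the accepted sample against a Cα distance limit of about 30 Å.

If formaldehyde is essential, use 0.1% for 10-20 minutes, quench with 500 mM Tris, pH 8, and leave gel samples unheated. Expect severalfold fewer identified links. If that is too few, change reagent before adding more or waiting longer.

This guidance rests on only a few proteins near this concentration, so let the overlay decide. Do not assume that gel filtration or methanol-free formaldehyde will solve the problem. Matching curves establish only overall shape, so assay activity separately if it matters.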